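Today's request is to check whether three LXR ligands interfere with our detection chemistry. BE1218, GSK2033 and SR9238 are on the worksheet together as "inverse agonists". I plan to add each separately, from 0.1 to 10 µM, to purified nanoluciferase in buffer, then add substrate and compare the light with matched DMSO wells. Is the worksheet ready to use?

That heading makes me pause, because relatives filed together needn't act alike. BE1218 seems to partially activate the astrocytoma ABCA1 reporter that the other two suppress, probably because they favour different receptor-coregulator complexes. If I were assigning transcriptional controls, I'd need each one's direction in the cells.

But that split requires LXR and a promoter being transcribed. My wells contain purified enzyme and substrate, with no receptor or transcription for the ligands to act on. Classifying them in cells would add nothing to this test. I'll run the worksheet as written and report each compound's light output as a percentage of its DMSO control.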